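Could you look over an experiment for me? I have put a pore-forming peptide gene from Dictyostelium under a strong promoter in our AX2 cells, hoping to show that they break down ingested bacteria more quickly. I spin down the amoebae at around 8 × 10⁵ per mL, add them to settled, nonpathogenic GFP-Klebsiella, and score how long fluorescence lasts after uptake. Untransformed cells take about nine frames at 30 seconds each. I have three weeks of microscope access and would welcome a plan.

Spend your first sessions making AX2 slower, because nine frames leaves your transformant little scope to beat it. Denser growth can push the half-life past a quarter of an hour, although support for this is narrow, so verify it in your flasks.

Assay AX2 alone at 0.7, 2, 3.5 and 5 million cells/mL. Commit to the lowest count that gives a median of 15–20 minutes without disturbing movement or uptake. Use the remaining sessions for paired runs at that count, matching carefully, as overgrown controls would flatter your transformant. Report any gain as specific to dense cultures.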